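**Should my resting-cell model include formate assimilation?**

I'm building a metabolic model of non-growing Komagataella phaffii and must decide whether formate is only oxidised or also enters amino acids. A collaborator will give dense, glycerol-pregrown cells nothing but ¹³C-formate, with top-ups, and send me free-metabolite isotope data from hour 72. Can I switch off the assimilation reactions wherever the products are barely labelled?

Ask your collaborator to harvest at 24 hours, with unlabelled controls alongside. Under those conditions, the free pools lose label between the first and third days even though formate is topped up. Data from hour 72 therefore underrepresent assimilation, and you could end up deleting reactions that the cells use.

If you also receive late samples, compare their serine, glycine and aspartate with the early ones. Persistent methionine labelling is no reassurance, because it survives the general decline. Leave the reactions enabled for now, and decide using the 24-hour extracts.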